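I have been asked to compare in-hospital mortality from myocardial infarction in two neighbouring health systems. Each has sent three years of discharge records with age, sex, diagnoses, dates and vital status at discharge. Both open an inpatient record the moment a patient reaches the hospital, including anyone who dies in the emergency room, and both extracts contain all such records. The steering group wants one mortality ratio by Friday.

Dividing inpatient deaths by inpatient cases is the usual approach, and it misleads when one system bills emergency room deaths as outpatient visits, making the more complete recorder look worse. I would then have to restore those deaths or drop same-day stays on both sides.

Here, though, both systems count patients from arrival, so the earliest deaths are already in both files. Dropping same-day stays would only discard information. I will divide in-hospital deaths within 30 days by all cases, treat transfers alike, standardize by age and sex, and report the ordinary ratio.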